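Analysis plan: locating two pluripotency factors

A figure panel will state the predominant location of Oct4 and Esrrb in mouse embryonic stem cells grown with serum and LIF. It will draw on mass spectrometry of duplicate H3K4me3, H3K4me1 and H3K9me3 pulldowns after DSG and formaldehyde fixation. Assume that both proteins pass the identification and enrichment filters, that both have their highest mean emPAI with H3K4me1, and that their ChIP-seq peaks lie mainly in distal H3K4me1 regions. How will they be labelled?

Both factors will be labelled by their highest-scoring mark. That rule can mislead when the two H3K4 marks nearly tie, notably for the Polycomb complex PRC2, which can receive an enhancer call although ChIP-seq shows it at promoters. Neither Oct4 nor Esrrb is a Polycomb subunit, and their ChIP-seq peaks already point the same way as the pulldowns, so no further validation is needed. The panel will display mean emPAI for the three marks and describe both proteins as predominantly enhancer-bound.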